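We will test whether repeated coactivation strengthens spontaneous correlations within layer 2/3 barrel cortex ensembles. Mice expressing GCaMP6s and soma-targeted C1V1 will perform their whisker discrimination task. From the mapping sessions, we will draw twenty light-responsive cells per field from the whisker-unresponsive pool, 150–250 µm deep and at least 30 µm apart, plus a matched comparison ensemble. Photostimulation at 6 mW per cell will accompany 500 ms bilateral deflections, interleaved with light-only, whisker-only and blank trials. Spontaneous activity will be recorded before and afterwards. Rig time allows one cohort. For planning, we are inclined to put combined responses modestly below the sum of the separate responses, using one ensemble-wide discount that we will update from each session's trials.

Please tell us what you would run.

With only one cohort, I would ask whether the planning assumption could be wrong without anyone noticing. An ensemble-wide discount could mislead if strongly whisker-driven cells were averaged with undriven ones, since their balance of excitation and inhibition may differ. Here the selection rule settles that worry, as all twenty cells are drawn from the whisker-unresponsive pool. For such cells, inhibition recruited by the deflection makes a combined response somewhat below the sum a reasonable starting estimate.

The amount is uncertain, but the design already measures it. Each session contains all four trial types, so a larger or smaller shortfall will show up directly and replace the initial figure. The targets are also known to respond to light, and the light-only trials coactivate them too.

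I would go ahead with the proposed selection, power and schedule, keeping the single discount and its session updates. The main result remains whether spontaneous correlations rise more in the stimulated ensembles than in their matched comparisons, assessed across mice.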